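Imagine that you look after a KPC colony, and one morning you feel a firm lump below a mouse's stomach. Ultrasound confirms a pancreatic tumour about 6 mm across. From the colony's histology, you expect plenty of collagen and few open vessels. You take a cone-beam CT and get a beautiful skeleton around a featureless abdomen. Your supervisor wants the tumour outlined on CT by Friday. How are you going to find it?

You give a liver contrast agent, Fenestra LC, and you wait a day. That may sound wrong, because surely a scarred, badly perfused tumour will stay dark while the liver lights up. But how quickly something arrives and how much eventually collects are different questions. Scan at one hour and you will mostly see vessels. Scan at 24 hours and the tumour itself is blotchy and bright, with parts rivalling liver. We don't know why it retains the agent. Extra projections won't give you that separation, and neither will intravenous iohexol, which is gone in minutes.

First, inject intravenously, starting from the supplier's dose, in a few mice whose tumours you already know about.

Second, come back 24 hours later and scan. Reasonable settings are 60 kV, 0.8 mA and 1440 projections, costing the mouse roughly 6 cGy.

Third, get your bearings. Liver and spleen show you high uptake, and kidney shows you low uptake.

Fourth, find the uneven mass, using shape and position to tell it from liver and spleen. Draw around the dull parts too, or you may leave tumour out.

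Fifth, if you image again, see what contrast remains before giving more. It can still be there on day six, strongest around the edge.

What if you need an answer today? Give 250 µl of iohexol intraperitoneally and scan at about eight minutes. That outlines the organs cheaply, but you need ultrasound beforehand to identify the mass, and it fades in 30 to 60 minutes.

Finally, check your work, because the evidence for delayed uptake is slight and comes from one model. Compare the location with ultrasound or dissection, and scan the excised tumour next to liver, spleen and kidney. Don't assume that brightness separates cancer from diseased pancreas, and validate afresh for transplants, metastases or another lipid agent.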